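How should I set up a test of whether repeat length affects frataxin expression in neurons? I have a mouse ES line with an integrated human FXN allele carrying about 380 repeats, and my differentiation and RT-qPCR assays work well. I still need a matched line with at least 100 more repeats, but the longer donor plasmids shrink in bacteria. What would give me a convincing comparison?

Your comparison depends on getting the longer allele, so expand the one already in your cells with wild-type Cas9. A nickase looks cleaner, but nicking, although effective at C9orf72, may yield nothing at FXN. A neighboring double-strand break leaves most FXN tracts intact and adds roughly 100–250 repeats in a few percent of clones.

Choose one guide in unique sequence about 15 bp from the repeat. Precomplex 120 pmol of Cas9 protein with 230 pmol of guide and electroporate two million cells, without donor or selection. Pick 200–300 colonies on day ten, and screen by PCR across the tract beside parental DNA and untreated subclones. Confirm gains by long-read sequencing.

Then sequence both flanks, because cutting usually leaves small indels that could themselves affect expression. Differentiate expanded clones alongside cut but unexpanded siblings, which help separate the effect of length from that of the scar.

The evidence is thin and labs report mixed results, so check your first plate's yield, ideally beside a nickase pilot, before scheduling differentiations.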